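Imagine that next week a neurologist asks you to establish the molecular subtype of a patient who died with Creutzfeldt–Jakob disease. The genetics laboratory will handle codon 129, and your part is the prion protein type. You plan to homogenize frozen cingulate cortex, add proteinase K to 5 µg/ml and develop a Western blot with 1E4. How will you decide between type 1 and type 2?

Five micrograms per milliliter, together with 1E4, is what would stop a prion specialist. With that pairing, type 1 shows up at about 19 kDa, and you have all learned to call that type 2. Protease-sensitive abnormal protein can turn up there as well. Yes, you digest less and the fragment looks smaller. It might take more enzyme to form the 21 kDa core, but that is only a guess so far.

If you ever inherit such a blot, write "type undetermined." To get an answer, you must exceed 25 µg/ml, so give the sample 50 for an hour at 37 °C. Probe a second membrane with 3F4. Look at your controls first, loaded and exposed alike. Is type 1 at 21, type 2 at 19, and the non-CJD brain blank? Then you can trust your patient's dominant unglycosylated band.

And if nothing is left? You haven't ruled out prion disease, because you may have digested the evidence. Give the neurologist no type, and test for abnormal protein by histoblotting frozen sections beside non-CJD tissue, with 150 µg/ml thermolysin at 70 °C for an hour, followed by 3F4.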